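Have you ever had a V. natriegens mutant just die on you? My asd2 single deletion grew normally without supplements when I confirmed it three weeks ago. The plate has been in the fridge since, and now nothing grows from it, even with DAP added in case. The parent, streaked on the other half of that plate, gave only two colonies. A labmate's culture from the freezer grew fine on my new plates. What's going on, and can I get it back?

The fridge almost certainly killed it. V. natriegens survives poorly at 4 °C, and three weeks is enough to lose a plate. Your parent nearly died too, so there's no reason to blame the deletion, and your labmate's culture clears the new plates.

You may still get it back, and I'd try this today:

1. Look for any frozen sample or culture left on the bench, which may be a better source.
2. Scrape all the mutant growth, staying well clear of the parent, into a few mL of warm salted LB or BHI without antibiotics. Shake at 30 °C for up to two days.
3. Spread some of that suspension straight away on salted plates with catalase or about 0.1% sodium pyruvate, since cold-stressed cells are sensitive to peroxide.
4. Purify anything that grows and repeat the deletion PCR, because a surviving parent cell would look just like your mutant.

If nothing appears within three days, remake it. Any genomic DNA saved from confirmation lets you amplify the deletion with its flanks for natural transformation, which is especially quick if it's marked.

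Next time, freeze the strain at −80 °C in about 20% glycerol the day you confirm it. Keep working plates at room temperature and replace them weekly.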